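A tool for watching living cells can also change them, controls included. In flies, a genetic line used to label neurons can apparently shorten their branches, possibly through toxicity, so examining more brains only repeats the error. At certain rat cortical synapses, recording from the sending neuron gradually strengthens transmission, possibly because the pipette washes out a natural restraint. One reading is too low and the other too high, yet both look convincing.

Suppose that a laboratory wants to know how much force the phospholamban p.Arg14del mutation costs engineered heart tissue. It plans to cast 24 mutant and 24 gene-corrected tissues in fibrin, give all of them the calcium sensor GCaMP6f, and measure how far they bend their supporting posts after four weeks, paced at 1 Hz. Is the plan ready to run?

Again, no specimen escapes the tool, so its influence will pass for biology. Like the fly label, GCaMP6f is present as the cells mature. Like the pipette, it can improve performance. It strengthens these mutants, probably by binding calcium that would otherwise harm them, while slightly weakening controls. A loss of half the force can look like a fifth, although that size rests on one patient background.

The plan must therefore treat the sensor as a possible therapy. Split each line into eight untransduced, eight empty-vector and eight sensor tissues, match vector doses, and repeat across batches. Compare the last two groups to expose the sensor's effect, and report the mutation's cost from untransduced tissues.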